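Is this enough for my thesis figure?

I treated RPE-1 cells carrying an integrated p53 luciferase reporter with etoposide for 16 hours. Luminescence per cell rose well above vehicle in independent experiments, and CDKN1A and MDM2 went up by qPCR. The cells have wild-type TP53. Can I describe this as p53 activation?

Best answer: Dismissing this as a chromatin artifact would throw away a sound result. That concern arises with histone-evicting intercalators, such as doxorubicin, which can induce transcription without p53 and therefore require a matched knockout comparison. Reports on that effect vary, so check it yourself if you ever use one. You used etoposide, which damages DNA while leaving nucleosomes in place and is a standard control for p53-dependent induction. Your qPCR supports the reporter in the usual way. Plot both against vehicle, show the replicates, and call it p53 activation.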